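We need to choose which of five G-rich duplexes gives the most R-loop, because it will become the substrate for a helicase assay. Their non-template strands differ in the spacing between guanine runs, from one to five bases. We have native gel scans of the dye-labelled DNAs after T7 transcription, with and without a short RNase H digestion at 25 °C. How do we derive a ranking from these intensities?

Subtracting digested from undigested signal is customary, but assumes that every R-loop is destroyed. If R is the true lane fraction and a proportion s survives, subtraction gives R − sR = R(1 − s). Stable, short-looped quadruplexes in the displaced strand can raise s, potentially demoting your best substrate.

Rank instead by R = (faster + slower R-loop bands) / total DNA, measured undigested. Confirm that both bands vanish when ITP replaces GTP, only the slower vanishes with 7-deaza-GTP, and neither matches a quadruplex-only marker. Evidence for resistance is mixed, so check s with digestion time courses.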